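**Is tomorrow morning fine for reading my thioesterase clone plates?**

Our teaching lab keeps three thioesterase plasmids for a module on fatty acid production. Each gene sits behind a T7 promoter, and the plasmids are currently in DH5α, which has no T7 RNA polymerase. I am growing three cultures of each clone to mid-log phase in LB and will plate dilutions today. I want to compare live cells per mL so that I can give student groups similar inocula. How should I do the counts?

**Accepted answer**

Yes, tomorrow morning is fine.

Thioesterase strains need longer when they are actually overproducing fatty acids. The stressed cells restart at uneven times, so fresh colonies can turn up for something like five days, and the wait differs between constructs. In that situation you follow each strain until its count stops rising, because an early reading penalizes whichever recovers slowest.

Your host decides the matter. Without T7 RNA polymerase, those genes are essentially silent, so there is no fatty acid overproduction to recover from. Treat the clones like any routine culture:

1. Record each culture's optical density when you sample it.
2. Transfer 100 µL into 900 µL of sterile saline, mix, and repeat with fresh tips until you reach 10⁻⁶.
3. Spread 100 µL from each of the last three tubes on LB agar. Spread some saline on another plate as a sterility check.
4. Leave the plates inverted at 37°C overnight, for about 16–18 hours.
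5. For each culture, count a plate bearing between 30 and 300 colonies.
6. Work out CFU/mL = colonies / (0.1 × dilution). For the 10⁻⁵ tube, that means multiplying the colony number by one million.
7. Average the three cultures of each clone and note their spread.

To size an inoculum, divide the number of CFU you want by that clone's CFU/mL, which gives the volume in mL. On class day, grow the cultures in the same medium to the same optical density so that the conversion still holds.

You can discard the plates once you have read them. Revisit the timing if the students later move the plasmids into an expression host, induce production, and measure survival.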